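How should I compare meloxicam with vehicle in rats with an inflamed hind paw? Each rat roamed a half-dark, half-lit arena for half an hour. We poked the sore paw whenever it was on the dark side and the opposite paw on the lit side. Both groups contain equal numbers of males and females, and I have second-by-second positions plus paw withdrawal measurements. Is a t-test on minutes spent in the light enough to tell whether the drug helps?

Confirm that vehicle rats of each sex move toward the light over the session before you test the drug. Total minutes mix starting preference with learning, so a rat that stays at 30% throughout looks identical to one that climbs steadily from 20% to 40%. If one sex never learns, meloxicam has no avoidance to reduce there, and pooling costs you about half the effect.

1. Split each session into six five-minute bins. Percent time in light is 100 × seconds in light / 300. Plot every rat, with panels for sex and treatment. Avoid cumulative percentages, which are strongly autocorrelated.

2. Give each rat a shift score, equal to bin six minus bin one.

3. Model the binned values with treatment, sex, bin and all interactions, including rat as a random effect. A sex-by-bin interaction argues against pooling, but small groups can easily miss one.

4. Make the decisive check in vehicle males and vehicle females separately. You need an overall dark preference and a progressive rise in light time. Judge this from the mean shift, its confidence interval and the number of rats that rise.

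5. If either sex fails, present its trajectories and label its drug result inconclusive. Combine the sexes only when both pass and behave alike.

6. In a passing sex, compare meloxicam and vehicle shifts directly, with a confidence interval. A smaller shift means less avoidance. Finding a significant rise in one group but not the other does not establish a difference.

7. Inspect crossings for sedation, bearing in mind that they can track light time. Examine withdrawal thresholds too, since sensory relief can explain reduced avoidance and can occur where avoidance fails.

The concern comes from limited evidence in nerve-injured female mice, so your rats may well pass. If they do not, pilot stronger or more frequent stimulation, or prior training confined to each chamber. Include sham and unstimulated controls, and size the next experiment from the pilot's variability.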